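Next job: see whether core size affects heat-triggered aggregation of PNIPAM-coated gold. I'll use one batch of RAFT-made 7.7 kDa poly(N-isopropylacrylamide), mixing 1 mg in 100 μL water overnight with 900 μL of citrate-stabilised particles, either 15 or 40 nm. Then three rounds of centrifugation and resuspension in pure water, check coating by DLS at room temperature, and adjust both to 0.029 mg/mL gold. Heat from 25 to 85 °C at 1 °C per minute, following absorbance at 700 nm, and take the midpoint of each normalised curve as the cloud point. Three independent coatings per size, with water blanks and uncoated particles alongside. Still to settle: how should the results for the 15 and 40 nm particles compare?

Let's start with what makes 700 nm absorbance rise. The chains collapse on warming, but we only get a large signal if the particles then stick together. Collapse alone mostly nudges the plasmon peak near 520 to 530 nm.

Now look at what we've washed away. Three spins remove nearly all the salt and the free PNIPAM, which would otherwise precipitate and bridge particles. The gold generally retains negative charge from residual citrate and any carboxyl end groups. In pure water that repulsion reaches tens of nanometres or more, while our collapsed coat is only a few nanometres thick. That is enough to let the shells collapse while the particles stay apart, and room-temperature DLS won't warn us.

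Would the leftovers cancel between sizes? Probably not, because 15 nm particles pellet less readily, so we may retain more supernatant or need more concentrating. If each wash leaves a tenth, we end with roughly 1 μg/mL of free polymer, against perhaps a few μg/mL bound. Small washing differences could therefore matter.

Equal gold mass doesn't match the readout either. We have about 19 times as many small particles, with 2.7 times the surface area, while clusters of large cores couple more strongly and show up more readily at 700 nm. Normalising hides this, and gives even a slight drift or an unfinished rise a midpoint.

So we should expect weak, late or absent aggregation in well-washed samples, without a clean pair of cloud points near 32 °C. If either responds, the 40 nm particles should appear to go first, given their stronger attraction and optical coupling, but that gap won't isolate core size. Let's inspect raw spectra and run DLS while heating, then repeat with both sizes in the same dilute salt, trying roughly 10 to 50 mM NaCl and confirming stability at 25 °C. We should quote midpoints only where growth in size accompanies a real plateau.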